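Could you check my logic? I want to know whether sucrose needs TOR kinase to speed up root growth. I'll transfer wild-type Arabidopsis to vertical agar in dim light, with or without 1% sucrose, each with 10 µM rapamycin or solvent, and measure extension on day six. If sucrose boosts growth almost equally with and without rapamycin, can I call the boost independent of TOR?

You would be judging an inhibitor long after adding it, and a process that is held back and then recovers can look untouched. People studying gene induction meet this with cycloheximide, which blocks protein synthesis. Some transcripts lag and then catch up, probably through stress signalling and lost repressors, and are wrongly classed as needing no new protein.

Your sucrose response could be misfiled too. Rapamycin's effect on roots at this dose can wear off in a day or two, possibly as it precipitates. Most of your measured growth might therefore be uninhibited, making the boost look independent even if it needs TOR.

Mark tips at transfer and daily. At each sucrose level, divide each day's growth on rapamycin by that day's growth on solvent, and assess the boost while inhibition is evident, probably over the first two days. Before claiming independence, also run the stable TOR inhibitor AZD-8055 at roughly 0.03–10 µM.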